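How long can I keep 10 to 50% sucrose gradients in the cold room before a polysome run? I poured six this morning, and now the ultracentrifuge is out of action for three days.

I'd pour fresh ones the day before the run. Overnight in the cold room is routine and two days is usually fine, but by three, diffusion has begun to flatten the ends. Yours would probably still separate polysomes well enough for a quick check, though the subunit and 80S peaks may shift. For precious samples or comparisons with earlier runs, repouring is cheap insurance.

If you made them by layering and the tubes tolerate freezing, you can instead freeze them upright at minus 80 °C today. Polypropylene generally copes, whereas clear tubes are more prone to cracking. Thaw them undisturbed at 4 °C the night before, and inspect each tube before spinning. Frozen layered gradients keep for months, so spares are worth making.

If you do leave them in the cold room, seal them, keep them away from vibration, and use that batch for every sample you intend to compare. Any DTT or cycloheximide in the lysis buffer should still be added fresh.

The samples are more vulnerable than the gradients. If you have already harvested, snap-freeze the tissue or cleared lysate in liquid nitrogen and hold it at minus 80 °C until the centrifuge is back.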